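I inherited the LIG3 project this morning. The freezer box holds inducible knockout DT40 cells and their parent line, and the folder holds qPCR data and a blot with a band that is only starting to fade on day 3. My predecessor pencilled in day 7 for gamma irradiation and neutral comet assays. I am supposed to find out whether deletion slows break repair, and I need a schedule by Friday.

First I must find when extracts stop ligating, because that sets the irradiation day. I expect it by days 2 to 3, with the band still present. Apoptosis starts near day 4, so day 7 comets would largely reflect death.

I'll make dialyzed whole-cell extracts and score apoptosis daily through day 5, adding day 3.5 and uninduced controls. Each 20 µl reaction gets 0.5 to 2 µg extract, 50 ng cohesive-ended plasmid, 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. After an hour at 25°C, I'll deproteinize, run gels and compare products/(products + linear) with diluted controls. That signal is mainly LIG3. I want no joining even at 5 µg, and recovery with about 5 ng of purified enzyme.

Provisionally, I'll irradiate on days 3 and 3.5. Labs disagree on this pattern, so my own curves get the last word. Normal comets wouldn't surprise me, given LIG4 and LIG1. I'll confirm either outcome in nulls sustained by another mitochondrially targeted ligase.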